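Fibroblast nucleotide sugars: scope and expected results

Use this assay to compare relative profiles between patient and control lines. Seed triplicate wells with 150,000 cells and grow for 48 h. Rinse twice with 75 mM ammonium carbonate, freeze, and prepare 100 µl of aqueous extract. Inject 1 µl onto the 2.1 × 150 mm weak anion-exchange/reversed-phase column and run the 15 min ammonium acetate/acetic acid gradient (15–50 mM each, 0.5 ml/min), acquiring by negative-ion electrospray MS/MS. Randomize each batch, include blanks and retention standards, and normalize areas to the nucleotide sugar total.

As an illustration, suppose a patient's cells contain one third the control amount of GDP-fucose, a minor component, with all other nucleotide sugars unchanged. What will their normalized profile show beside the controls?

The first thing to consider is the denominator, since lowering one sugar also lowers the total you divide by. For a minor component, the effect is tiny. If GDP-fucose contributes, say, 3% of the control signal, losing two thirds of it reduces the total by 2%. Its share becomes 1/98, or 1.02%, which is 0.34 of the control value, while every other share rises by about 2% of its own value. GDP-fucose would have to be a major component for this to distort the picture.

You might also wonder whether unequal ionization or overlapping peaks could hide the decrease. Response factors do differ between sugars, so area fractions are not molar fractions, but those factors largely cancel when you compare the same sugar in similarly prepared fibroblasts. GDP-fucose also differs in mass from GDP-mannose and the abundant UDP sugars, and MS/MS with retention standards should identify it cleanly. The volatile rinse and 1 µl injection make a large patient-specific difference in suppression unlikely.

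You should therefore see normalized GDP-fucose at about one third of the control level, with the other nucleotide sugars essentially unchanged. Their slight, uniform rise will probably be lost in ordinary well-to-well variation. The profile will correctly show a selective relative deficiency of GDP-fucose.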